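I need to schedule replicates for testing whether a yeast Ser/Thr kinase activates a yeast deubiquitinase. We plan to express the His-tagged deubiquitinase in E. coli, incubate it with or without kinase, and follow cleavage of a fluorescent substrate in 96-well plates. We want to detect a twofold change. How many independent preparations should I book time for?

The number depends on the gap between arms, and I'm assuming that the arm which receives nothing has had nothing. If its history includes the same input, some of the response is already spent, and replication only measures the remainder more precisely. Legume researchers meet this when they raise controls on a little nitrate. That dose can already lower transcripts for the root nodule's oxygen carrier, so further nitrate looks less potent than it is.

My enzyme's history includes hours inside a bacterium with Ser/Thr kinases. A plant ubiquitin ligase with no kinase domain can emerge from E. coli phosphorylated and active, probably through their action. For my deubiquitinase this is only a suspicion. Still, if half the molecules already carried an activating phosphate, even an absolute requirement would give at most a doubling, and I might dismiss a real regulator.

I'll book a pilot first. One preparation gets divided into untreated, mock and lambda phosphatase portions, the last incubated with 1 mM MnCl₂ for two hours at 30°C, at a dose beyond which the phospho-signal falls no further. After removing the phosphatase, I'll give active or dead kinase an hour with 0.2 mM ATP, then measure phosphate and activity throughout. I'll calculate replicates from the gap between stripped and rephosphorylated enzyme, repeating the pilot to estimate variation between preparations.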